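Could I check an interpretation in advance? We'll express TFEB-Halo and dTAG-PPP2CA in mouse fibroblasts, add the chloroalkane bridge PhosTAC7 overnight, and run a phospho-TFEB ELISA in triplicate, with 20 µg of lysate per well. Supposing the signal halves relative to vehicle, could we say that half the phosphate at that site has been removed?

You're normalising to the whole lysate while drugging one tiny component of it. A single protein can dwindle without noticeably changing the total, so equal loading won't reveal its loss. Half as much TFEB, phosphorylated as before, would give your result with no catalysis at all.

In U2OS cells, chloroalkane bridges do deplete TFEB-Halo as the dose rises, without detectably dephosphorylating it. Nobody has established why, so treat it as a possibility in fibroblasts and test your own pairing.

Measure total TFEB across a dose series in cells expressing matched active phosphatase, inactive H118Q or dTAG alone. Believe only a drop in phospho-to-total ratio that depends on both compound and active enzyme. If you get fading alone, keep the phosphatase and try bromoTAG-TFEB with 100 nM BDPIC for two hours, since that non-covalent bridge gives rapid dephosphorylation in U2OS.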